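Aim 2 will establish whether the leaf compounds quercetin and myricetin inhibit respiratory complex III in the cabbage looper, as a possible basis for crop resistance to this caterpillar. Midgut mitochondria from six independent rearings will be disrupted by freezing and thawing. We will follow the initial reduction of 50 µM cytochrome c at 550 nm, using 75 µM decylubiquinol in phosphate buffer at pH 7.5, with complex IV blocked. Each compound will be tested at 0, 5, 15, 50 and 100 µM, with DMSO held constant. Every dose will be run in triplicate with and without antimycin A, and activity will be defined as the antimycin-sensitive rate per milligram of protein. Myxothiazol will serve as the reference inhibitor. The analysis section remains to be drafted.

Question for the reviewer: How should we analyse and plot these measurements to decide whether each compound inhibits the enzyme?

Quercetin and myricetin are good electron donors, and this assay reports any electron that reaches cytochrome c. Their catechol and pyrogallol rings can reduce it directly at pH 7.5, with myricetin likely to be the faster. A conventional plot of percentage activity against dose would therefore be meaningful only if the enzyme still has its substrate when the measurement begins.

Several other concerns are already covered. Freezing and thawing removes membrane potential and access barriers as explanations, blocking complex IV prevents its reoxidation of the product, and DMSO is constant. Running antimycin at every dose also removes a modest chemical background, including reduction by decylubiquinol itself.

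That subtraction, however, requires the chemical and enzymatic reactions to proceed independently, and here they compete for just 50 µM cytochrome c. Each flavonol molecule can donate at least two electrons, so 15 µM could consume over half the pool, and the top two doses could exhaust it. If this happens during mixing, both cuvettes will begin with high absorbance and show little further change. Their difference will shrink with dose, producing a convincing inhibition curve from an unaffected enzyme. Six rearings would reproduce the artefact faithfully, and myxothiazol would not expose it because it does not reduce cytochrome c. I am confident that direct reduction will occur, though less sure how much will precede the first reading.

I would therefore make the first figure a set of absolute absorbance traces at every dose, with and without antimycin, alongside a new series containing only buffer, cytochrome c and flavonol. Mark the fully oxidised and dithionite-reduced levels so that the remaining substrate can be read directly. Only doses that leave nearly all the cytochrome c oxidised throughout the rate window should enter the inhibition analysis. Does passing that check make the subtraction safe? It still assumes that the background runs equally fast whether complex III is working or blocked. A compound that shuttles electrons between the enzyme's substrates could break that assumption, perhaps only when mitochondrial material is present. The calculated activity could then fall with no slowing of the overall reaction.

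The main figure should therefore show three curves against dose in the same absolute units, namely the total rate, the rate with antimycin and their difference. Average the triplicates, compare each rate with its own rearing's vehicle, and give confidence intervals across the six rearings. Conclude in favour of inhibition when the total drops and the background stays level, as it should with myxothiazol. If the total holds while the background climbs, report that the sensitive rate fell because the insensitive rate rose, which points to nonspecific electron transfer. Whenever the background climbs, an independent measurement such as oxygen consumption should settle whether the enzyme is also affected.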